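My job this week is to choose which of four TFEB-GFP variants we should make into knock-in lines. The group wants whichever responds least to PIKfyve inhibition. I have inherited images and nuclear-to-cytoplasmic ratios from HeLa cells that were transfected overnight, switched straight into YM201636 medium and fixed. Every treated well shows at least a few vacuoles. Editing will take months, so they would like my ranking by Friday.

Each ratio reflects the drug that stayed dissolved, and YM201636 can precipitate with leftover transfection reagent. My least responsive variant could simply be the most underdosed. Vacuoles cannot reassure me, since even 100 nM can produce some.

Before ranking, I will repeat the experiment, washing every well at least three times with warm complete medium before adding freshly diluted drug. The evidence is only a bench observation, so I will also look for crystals and compare vacuolation in mock-transfected and untransfected wells, washing more if crystals appear or the mock wells lag.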